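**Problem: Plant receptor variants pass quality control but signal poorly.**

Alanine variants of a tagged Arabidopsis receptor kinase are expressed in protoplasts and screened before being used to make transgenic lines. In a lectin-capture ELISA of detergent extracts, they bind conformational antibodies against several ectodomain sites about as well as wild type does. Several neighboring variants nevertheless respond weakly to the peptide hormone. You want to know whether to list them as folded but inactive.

**Possible cause:** The extract may look healthier than the receptor in its membrane. Solubilization and capture could change epitope exposure or enrich a subset of molecules, making a sensitive region appear tolerant.

**Remedy:** Confirm binding on cells before calling any variant folded.

1. Stain fixed, permeabilized protoplasts with the same panel for flow cytometry, including all variants that passed ELISA.
2. Titrate antibodies and extract into the linear range on wild type. Aim for a flow signal above five times background.
3. Compute 100 × (variant − mock)/(wild type − mock), and set aside variants whose tag reads below about 40%.
4. In each format, flag possible global misfolding if every conformational antibody reads below 50%.
5. Compare replicated calls by variant and by region. Label disagreements as format-dependent and test their surface delivery. Weak signaling alone does not prove misfolding.

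**Caution:** Support for this effect is limited, and your two assays may well agree. Cell staining can also miss things, so keep both sets of results.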